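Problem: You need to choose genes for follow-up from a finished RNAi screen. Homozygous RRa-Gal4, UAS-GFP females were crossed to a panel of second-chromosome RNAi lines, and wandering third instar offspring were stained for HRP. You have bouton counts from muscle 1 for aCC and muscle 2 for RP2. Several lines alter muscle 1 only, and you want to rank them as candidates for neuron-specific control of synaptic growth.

In third instars, one copy of the RRa driver-GFP chromosome labels essentially only aCC, on muscle 1. Two copies add RP2, with terminals on muscles 2, 9 and 10. Your larvae all had one copy, so RP2 may look normal because it was barely targeted. Treat the hits as aCC candidates, and retest before ranking specificity.

1. Use double balancers to make each RNAi stock homozygous for the driver-GFP third chromosome.
2. Cross it to the homozygous driver stock, so that dissected larvae have one RNAi copy and two driver copies. Exclude any remaining balancers using larval markers such as Tubby or fluorescence.
3. Give controls the same driver and reporter dosage.
4. Confirm knockdown in each neuron, and count only boutons traceable to it.

Call a gene aCC-specific only if RP2 stays normal despite verified knockdown.

The dosage evidence is qualitative, labs report mixed results, and absent GFP does not exclude weak or earlier Gal4 activity. Before rebuilding everything, stain one-copy and two-copy larvae for GFP and HRP, and tally labeled terminals by muscle.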